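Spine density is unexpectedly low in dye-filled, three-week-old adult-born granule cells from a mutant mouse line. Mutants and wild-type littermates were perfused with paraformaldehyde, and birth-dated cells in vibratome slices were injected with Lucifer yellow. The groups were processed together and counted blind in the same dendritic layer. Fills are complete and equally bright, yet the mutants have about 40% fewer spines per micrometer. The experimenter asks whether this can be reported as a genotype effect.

A deficit of this size can come from preparation when immature granule cells are patched and filled in living slices, fixed afterward and compared with perfusion-fixed cells. Newly formed spines may retract during that handling, although the mechanism is uncertain.

These mice, however, were perfused before any tissue was cut or injected. The spines were already fixed when the pipette arrived, and both genotypes went through the same procedure. That source of loss is absent, so analyze the counts as measured, with no scaling factor or extra slice controls.

Divide spine number by dendritic length for each cell, average the cells within each mouse and compare genotypes with mice as the independent units. A Welch t-test on the animal means is suitable, as is a mixed model with cells nested within mice. Equal brightness, complete fills and blind counting already address the main detection concerns.

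Report both means, their difference and its confidence interval, along with the preparation used. If the interval supports a reduction, describe it as lower spine density in the mutant.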